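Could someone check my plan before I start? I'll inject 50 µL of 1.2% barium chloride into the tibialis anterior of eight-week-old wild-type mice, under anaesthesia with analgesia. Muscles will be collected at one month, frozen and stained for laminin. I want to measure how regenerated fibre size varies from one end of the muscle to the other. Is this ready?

Best answer: You are applying a large destructive dose and then relying on cells in the same tissue to do something. That can mislead, because harm to those cells gets recorded as poor normal function. With this injection, satellite cells suffer massive loss by 18 hours and divide later than after 10 µL. Someone measuring their first two days should use the smaller volume.

For the distortion to matter, though, you have to sample while it lasts. Proliferation is similar between the volumes by day four, and satellite cell behaviour is similar at one month, when you collect. Meanwhile, your comparison needs fibres injured along the whole muscle, which the larger volume helps to achieve. So yes, it is ready. Use 50 µL and harvest at one month.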